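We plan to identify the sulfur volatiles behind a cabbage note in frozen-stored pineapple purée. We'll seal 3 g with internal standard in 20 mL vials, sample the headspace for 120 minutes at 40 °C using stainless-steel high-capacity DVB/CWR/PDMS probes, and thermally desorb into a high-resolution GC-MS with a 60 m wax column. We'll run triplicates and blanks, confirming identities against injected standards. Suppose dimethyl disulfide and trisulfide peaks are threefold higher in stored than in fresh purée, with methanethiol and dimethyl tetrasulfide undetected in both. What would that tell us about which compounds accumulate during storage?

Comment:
We can be comfortable about what reaches the detector. Accurate mass, a long wax column and injected standards leave little room for misidentifying either sulfide, and blanks cover carryover. Freezing could change how the pulp releases volatiles, but both samples are already puréed, and the internal standard should absorb much of any general change in recovery. A threefold difference across triplicates probably reflects a real difference between the purées.

Whether those molecules were in the purée is less clear. Methanethiol oxidises readily to dimethyl disulfide and, with hydrogen sulfide or another sulfur donor present, to the trisulfide. We would give it two warm hours in air beside stainless steel and a carbon sorbent, then heat everything for desorption. Both surfaces can promote that chemistry, though some labs see the effect with such probes and others do not. If storage had raised only methanethiol, itself strongly cabbage-like, we could see precisely these larger sulfide peaks and no thiol. Our blanks contain no precursor to convert, and injected standards bypass the extraction, so neither would expose this.

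The missing tetrasulfide offers no reassurance either. It is less volatile and thermally fragile, and can break down to shorter sulfides during desorption. It may be truly absent, or it may be feeding the peaks we see. The method could thus funnel compounds from both directions into the same two products, and do so very reproducibly.

We would read the result as an increase in the pool of volatile methyl sulfur compounds or their labile precursors, without establishing which members accumulate. Conversion is a substantial risk rather than a certainty, since the sulfides could also form in the freezer, but we are quite sure this design cannot distinguish those explanations. Before naming a culprit, we will spike methanethiol and tetrasulfide separately into purée and carry them through the whole procedure to see what they become. We will also compare fresh and stored purée by brief, sorbent-free headspace sampling through an inert, cool inlet, where methanethiol has a fair chance of surviving.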